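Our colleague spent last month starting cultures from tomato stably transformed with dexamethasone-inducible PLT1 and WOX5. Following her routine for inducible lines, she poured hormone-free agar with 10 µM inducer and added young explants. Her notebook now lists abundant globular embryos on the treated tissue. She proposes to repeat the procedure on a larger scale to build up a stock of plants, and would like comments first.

She should change how the inducer reaches the tissue before scaling up. When the whole medium supplies dexamethasone, these lines make many globular structures that stop short of forming cotyledons. Treating a small area from a bead sacrifices numbers but gives embryos capable of becoming plants. Her next batch should go as follows.

1. Dispense sterile 1.6% alginate, 10 µl at a time, into plenty of 1% calcium chloride to form beads.
2. Leave the beads for longer than an hour in liquid Murashige and Skoog medium containing vitamins, 20 g/l sucrose and 0.5 g/l MES, at pH 5.8.
3. Move them into an excess of that medium supplemented with 10 µM dexamethasone. Two hours is a sensible first try.
4. Arrange young cotyledons or first true leaves on agar that has no dexamethasone and no hormones.
5. Rest a bead on the upper (adaxial) face of each explant. Begin with one apiece and leave it until embryos show, at around four weeks.
6. Pick off embryos when they reach the cotyledonary stage and culture them without inducer. Allow some eleven weeks from induction to shoots.

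The soak length, bead number and contact time are all guesses. If the tissue does nothing, she can try replacing the beads with fresh ones. If globules crowd together and stall, she can lift the beads sooner or load them with less dexamethasone.

Her scoring must change too, because a tally of globules favors the treatment that fails. She should record cotyledonary embryos and rooted plants per explant, with solvent-only beads and a few dexamethasone plates for reference.

Those controls matter because support for beads is qualitative. Neither competition among embryos nor excessive transgene expression has been proven to cause the arrest. Beads may simply work by supplying less inducer overall, and weaker or shorter induction through the agar is untested in these lines.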